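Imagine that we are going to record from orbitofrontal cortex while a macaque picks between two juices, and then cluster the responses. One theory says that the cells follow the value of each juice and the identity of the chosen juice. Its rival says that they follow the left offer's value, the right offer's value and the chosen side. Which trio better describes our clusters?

You may remember that adjusted mutual information, or AMI, needs care when it chooses how many variables to keep. In these recordings its peak, ignoring two-cluster solutions, keeps about half as many as regression. But look at our theories. Each has three variables, so we aren't estimating a count, and ranking equal-sized sets is something AMI does usefully. Assign every response to its nearest signed variable under each theory, compute each assignment's AMI with the same clusters, and prefer the trio that scores higher.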